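A mass spectrometrist would expect that stripping sodium from plasma shrinks the signals of sodium-bound amino acids. I read that some grow instead, probably because abundant sodium suppresses ionisation, while a little suffices to form those ions.

Nanopore users are caught out too. More DNA extract can make a worse sequencing library, reportedly because a particular elution buffer, perhaps its azide, inhibits preparation. Both signals depend on what came with the analyte.

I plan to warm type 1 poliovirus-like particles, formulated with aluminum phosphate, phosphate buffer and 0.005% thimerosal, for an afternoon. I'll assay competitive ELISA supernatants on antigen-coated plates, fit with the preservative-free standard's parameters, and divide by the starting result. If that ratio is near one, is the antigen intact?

I'd be calibrating a mixture against something cleaner, so any dampening by its other components would be booked as a change in analyte. Thimerosal is my sodium. It remains after spinning and can lower the curve's top and change its slope, apparently through the coating antigen or antibody. The direction flips, though: weaker colour means more antigen, so losses could be hidden. Dividing by the starting value needn't cancel this when the curves have different shapes.

I couldn't trust that ratio. Instead I'll hold the identical formulation, with thimerosal, at 4 °C and dilute it beside the warmed sample. I'll take plateaus and slope from this reference, check that the sample follows them, and base my conclusion on 100 × reference EC50/sample EC50.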